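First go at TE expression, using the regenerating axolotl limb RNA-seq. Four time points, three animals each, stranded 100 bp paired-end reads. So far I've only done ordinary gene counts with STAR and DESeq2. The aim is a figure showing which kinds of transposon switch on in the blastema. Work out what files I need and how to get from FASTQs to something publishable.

Use STAR, TEcount (from TEtranscripts) and DESeq2.

1. Get the genome FASTA, gene GTF and RepeatMasker annotation for one assembly. Convert the repeats to TEtranscripts GTF format, dropping simple repeats.
2. Trim and realign with --outFilterMultimapNmax 100 --winAnchorMultimapNmax 200 to retain multimappers. Reuse your index if it matches, since rebuilding takes hundreds of GB of RAM.
3. Run TEcount with --mode multi and, for dUTP libraries, --stranded reverse.
4. Analyse genes and TEs together for stable normalisation, using a likelihood ratio test across time (FDR 0.05), then contrasts against baseline.
5. Plot log2 fold changes for significant families as a heatmap grouped by superfamily.

Axolotl's huge introns are full of TEs, so induced host genes can mimic activation. Confirm that your top families also rise at intergenic copies.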